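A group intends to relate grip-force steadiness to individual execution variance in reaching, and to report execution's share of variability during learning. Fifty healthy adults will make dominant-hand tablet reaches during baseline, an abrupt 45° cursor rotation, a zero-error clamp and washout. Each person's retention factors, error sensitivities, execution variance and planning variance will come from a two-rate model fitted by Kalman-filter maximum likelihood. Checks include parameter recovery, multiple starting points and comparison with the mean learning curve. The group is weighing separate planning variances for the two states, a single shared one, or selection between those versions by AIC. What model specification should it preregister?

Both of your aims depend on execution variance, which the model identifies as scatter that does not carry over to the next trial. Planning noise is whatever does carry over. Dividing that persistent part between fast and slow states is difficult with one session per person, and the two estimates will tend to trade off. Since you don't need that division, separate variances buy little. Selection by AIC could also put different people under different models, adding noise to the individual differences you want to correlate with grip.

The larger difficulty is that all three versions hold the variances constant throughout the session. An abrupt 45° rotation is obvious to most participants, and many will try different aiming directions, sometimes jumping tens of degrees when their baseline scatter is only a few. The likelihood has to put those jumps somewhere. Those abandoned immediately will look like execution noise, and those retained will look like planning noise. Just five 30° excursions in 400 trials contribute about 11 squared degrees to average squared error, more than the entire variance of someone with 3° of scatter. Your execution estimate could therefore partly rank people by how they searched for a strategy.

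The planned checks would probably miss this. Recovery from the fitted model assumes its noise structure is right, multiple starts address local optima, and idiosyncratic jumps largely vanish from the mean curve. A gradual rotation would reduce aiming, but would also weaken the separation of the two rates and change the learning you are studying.

The model therefore needs room for variance to change, but thinking about the task won't tell you which source changes. What has been found experimentally is that fast planning noise can rise with the magnitude of the fast state, and that holding it constant can credit too much variability to execution. Support for that exact form is fairly thin, and your data should be allowed to overturn it.

I would preregister a shared baseline planning variance, with the fast state receiving additional variance equal to a fitted nonnegative coefficient times its squared value. Compare this by AIC across the group with a constant-noise model and with one where only execution variance changes, growing with the previous squared error. Since AIC may barely separate them, also track lag-one autocovariance of residuals from each person's noise-free trajectory, in roughly 20-trial windows, against simulations of each model. Retained planning noise pushes it up, while corrections to execution noise push it down. Use the supported model for everyone's grip comparison, and report execution's share as it changes through learning.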